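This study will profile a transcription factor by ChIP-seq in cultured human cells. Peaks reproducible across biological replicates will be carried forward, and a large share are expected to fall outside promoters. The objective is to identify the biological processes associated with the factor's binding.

Conventional annotation takes the nearest gene for every peak. Because it overlooks targets beyond intervening genes, it will serve only as our baseline. Restricting analysis to experimentally linked peaks is also unsuitable, since sparse catalogs would remove true signal. The primary map will therefore span the entire genome.

1. Sequence within 5 kb of a transcription start site will belong to the nearest gene.
2. Enhancers will comprise DNase and CAGE elements pooled across cell types, excluding promoter windows. They will not be extended, as extension generally degrades performance.
3. Each enhancer will receive all targets identified by direct ChIA-PET contact, CAGE correlation or DNase correlation.
4. All remaining sequence will default to the nearest start site. This step is mandatory, because improvement over the baseline depends on it.

Poly-Enrich will test GO terms at FDR < 0.05 with adjustment for assigned length. No new looping data will be collected, as pooled links generally suffice. Individual assignments will be treated as provisional, because this map trades precision for sensitivity.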